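Whatever disturbs a cell may also disturb the means by which I observe it. My reading today concerned bacteria given oxidants, whose promoter responses look too small when measured through a reporter enzyme. The oxidants probably inactivate the enzyme or reduce its production. Survival and solvent controls miss this, because neither tests the reporter under treatment.

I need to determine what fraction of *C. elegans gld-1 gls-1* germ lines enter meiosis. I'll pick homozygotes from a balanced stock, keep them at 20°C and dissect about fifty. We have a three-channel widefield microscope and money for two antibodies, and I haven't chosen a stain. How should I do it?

These animals lack regulators of translation, and any antibody target is something they must translate. An absent signal could therefore mean either no event or no marker. With the mutations as my oxidant and the customary HIM-3 as my reporter, I risk declaring a block that isn't there. A bright wild type would vouch only for the antibody.

The analogy can't tell me which marker fails. It is simply known that *gld-1 gls-1* cells enter meiosis without detectable HIM-3, and the mechanism is unexplained. So I'll buy antibodies to phospho-SUN-1 and REC-8, add DAPI, and dissect 24 hours after mid-L4. Working from the distal tip, I'll look for a strong fall in nucleoplasmic REC-8, crescent-shaped nuclei, and envelope phospho-SUN-1 beyond that point. I won't require pachytene, since cells can enter and then abandon meiosis.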